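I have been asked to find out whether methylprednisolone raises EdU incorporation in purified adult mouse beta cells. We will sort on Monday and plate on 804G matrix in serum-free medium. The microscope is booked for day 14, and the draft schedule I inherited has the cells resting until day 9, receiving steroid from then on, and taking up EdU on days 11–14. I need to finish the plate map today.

Those nine idle days bother me. Adult rat beta cells cultured this way can stop responding to glucocorticoids by day 6 while remaining alive. That isn't established for mice, but a flat result would leave me unable to call the steroid inactive. In rat cells, dosing begun by day 3 keeps recruiting cells for two weeks, so I'll keep the booking, treat on days 1–14, renew every three days and label on days 11–14. To check timing in mice, I'll also compare day 1 and day 9 starts, each with five days' exposure, identical labeling and age-matched vehicle.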